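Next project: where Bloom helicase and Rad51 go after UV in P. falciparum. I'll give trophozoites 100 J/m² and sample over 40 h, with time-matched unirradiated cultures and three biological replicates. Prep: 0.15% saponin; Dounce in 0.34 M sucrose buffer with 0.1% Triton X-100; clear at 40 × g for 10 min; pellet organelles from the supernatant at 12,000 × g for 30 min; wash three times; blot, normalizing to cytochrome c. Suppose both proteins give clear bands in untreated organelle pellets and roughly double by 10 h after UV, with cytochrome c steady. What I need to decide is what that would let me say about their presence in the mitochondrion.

The interpretation depends on what else sediments with the mitochondria. P. falciparum nuclei are only about 1 to 2 μm across, and pelleting them normally takes several hundred to a few thousand × g. Ten minutes at 40 × g removes large clumps but leaves most nuclei and chromatin fragments in suspension. These will then pellet at 12,000 × g, and again with each wash.

That carryover could account for the entire result. Bloom helicase and Rad51 are nuclear repair proteins, and the 23 Mb nuclear genome outweighs a few tens of 6 kb mitochondrial copies by roughly a hundredfold or more. Even modest contamination could give clear bands in untreated samples. After UV, increased expression or tighter chromatin binding could readily double them with neither protein entering the mitochondrion. Unirradiated controls cannot separate these explanations, and steady cytochrome c says nothing about nuclear content.

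Triton adds a second concern, since 0.1% is above its critical micelle concentration and can permeabilize mitochondrial membranes. Depending on the ratio of detergent to membrane, matrix proteins and cytochrome c may leak out while chromatin remains insoluble, further favouring the nuclear signal.

The result would therefore show only that both proteins increase in a crude particulate fraction after UV, most likely through its nuclear content. It would establish neither mitochondrial presence nor recruitment. Blot the pellets for histone H3, which will probably be abundant, and run whole lysates to measure overall induction. For localization, use detergent-free disruption, remove nuclei at roughly 1,000 to 2,000 × g, and purify on a density gradient while following nuclear and mitochondrial markers. Then test protease protection with and without detergent, and seek confirmation by immuno-electron microscopy or high-resolution imaging against mitochondrial and nuclear stains.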